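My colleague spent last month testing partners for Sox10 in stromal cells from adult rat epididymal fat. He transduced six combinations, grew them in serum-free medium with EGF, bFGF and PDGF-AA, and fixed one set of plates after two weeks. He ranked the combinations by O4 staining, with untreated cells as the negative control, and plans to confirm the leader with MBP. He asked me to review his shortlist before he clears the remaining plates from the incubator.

He should keep those plates, because the shortlist cannot yet show which combinations make oligodendrocyte precursor-like cells. Every combination contains Sox10, which is enough to make unconverted cells multiply and display O4. An untreated control cannot reveal this. His endpoint could also miss a working combination, since conversion first becomes visible around weeks three to four.

MBP would confirm little. Like MOG, CNPase and O1, it is detectable in these stromal cells from the outset. Myelin-associated glycoprotein (MAG) is initially absent and comes on early in converting cells, despite its usual association with myelination.

I recommend starting vector-only and Sox10-only wells and comparing everything at matched ages of about four and six weeks. He should set a MAG threshold on vector-only wells, image entire wells, and rank by the percentage of intact nuclei belonging to MAG-positive, small-bodied, branched cells, relative to Sox10 alone. Colony counts should accompany this, because percentages also reflect selective growth.

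Nobody has established how much O4 overcounts. Staining unpermeabilized sibling wells would let him check.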